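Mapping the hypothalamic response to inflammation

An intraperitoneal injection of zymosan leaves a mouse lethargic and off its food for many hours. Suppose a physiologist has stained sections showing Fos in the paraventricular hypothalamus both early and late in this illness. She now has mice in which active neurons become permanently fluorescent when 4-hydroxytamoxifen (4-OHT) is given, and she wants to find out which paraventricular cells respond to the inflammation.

Most people would give 4-OHT at the early Fos peak. However, restraint and puncture also excite this nucleus, so cells responding to the injection would be marked too. Let that brief response fade while inflammation continues. Pilot zymosan and saline with delays of two and five hours, plus a group given only 4-OHT. Select the delay at which saline approaches that baseline and zymosan stays high, even if fewer cells are labeled. Five hours is borrowed from limited evidence on formalin pain, so let the pilot decide.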